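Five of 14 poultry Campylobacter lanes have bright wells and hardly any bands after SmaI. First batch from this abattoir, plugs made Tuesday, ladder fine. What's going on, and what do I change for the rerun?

My best bet is incomplete lysis or leftover proteinase K, leaving DNA trapped or uncut. Run undigested and KpnI-digested slices beside SmaI, with a known good strain.

If both enzymes fail, rewash (twice in water, four times in TE, 15 minutes each at 50 °C) and redigest with 40 U SmaI at 25 °C for four hours. Cloudy plugs need another two hours in fresh proteinase K lysis buffer at 54 °C first. Failing that, recast from fresh cultures at a lower density.

If only KpnI cuts, suspect methylation blocking SmaI, plausible if those five are one clone, and type them with KpnI or sequencing.

A smear from undigested slices means degradation, less likely with bright wells. For that, formaldehyde-treat the cells before recasting.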